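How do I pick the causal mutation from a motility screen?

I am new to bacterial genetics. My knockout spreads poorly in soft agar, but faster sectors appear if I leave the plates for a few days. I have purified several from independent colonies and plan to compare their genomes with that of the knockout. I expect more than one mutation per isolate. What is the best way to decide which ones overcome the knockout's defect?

Ask which mutations are selected only when the defect is present. Counting hits per gene cannot tell you, because an advancing edge also favors cells that simply spread faster. Such improvements may pile up in one gene, while real suppressors are divided among the members of a pathway.

The essential addition is wild type that has been through your assay. Grow independent colonies beside the knockout for the same time, and pick their edges in the same way. For eight genomes, use two of those isolates, four of your sectors and both unselected parents.

Remove parental variants, then set aside genes mutated in both backgrounds as probable assay adaptations. Organize what is left by operon and pathway, favoring changes that would oppose the defect. If the knockout overactivates a response, for example, look for broken activators.

How often general adaptation confuses these screens across species is not established, and the control matters less if wild type faces little selection on your plates. Check your own case by rebuilding both kinds of mutation in the unselected knockout and scoring spreading early.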